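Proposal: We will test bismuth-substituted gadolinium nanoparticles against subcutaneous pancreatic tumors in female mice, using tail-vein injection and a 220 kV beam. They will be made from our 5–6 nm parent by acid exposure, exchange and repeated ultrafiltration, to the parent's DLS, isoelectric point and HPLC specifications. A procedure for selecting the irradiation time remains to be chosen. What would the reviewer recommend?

Review: These specifications are coarser than the biology they might be taken to predict. Just below the renal cutoff, an undetected upward drift in size can turn rapid excretion into prolonged circulation. Your synthesis may produce that drift, probably by discarding the smallest particles. Either the parent's timing or the moment of peak tumor uptake could then have you irradiating while normal tissue is still perfused with sensitizer.

Treat the derivative's kinetics as unknown even when it meets all three specifications. Budget for Taylor dispersion on both particles, because DLS may not resolve 1–2 nm. Also budget for treatment-dose biodistribution of both, with at least three tumor-bearing mice at each of 1, 4 and 24 hours, 7 days and the parent's interval. Include blood, tumor, in-field tissues, kidney, liver and spleen. State the selection rule now: irradiate when blood and neighboring tissue have cleared and tumor metal is still high, even if that means the next day.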